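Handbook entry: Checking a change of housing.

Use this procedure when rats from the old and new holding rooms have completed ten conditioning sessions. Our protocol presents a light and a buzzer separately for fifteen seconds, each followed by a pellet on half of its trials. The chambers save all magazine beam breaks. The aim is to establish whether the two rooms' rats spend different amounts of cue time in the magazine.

1. Confirm the reward schedule in the session files. When one cue is rewarded and another is not, rats may show discrimination through longer stays, extra visits or earlier arrival. That calls for all three measures plus principal component scores fitted within each rat. Our light and buzzer pay off identically, so that reason for a composite is absent.

2. Calculate 100 × seconds in the magazine ÷ 15 for every trial. Keep trials without activity as zeros, because dropping them would inflate responding.

3. Average by rat, cue and session. Trials from one animal are not independent subjects.

4. Leave the percentages in their original units. This matters most, because standardizing within rats would give every animal a mean of zero and erase any overall difference between rooms.

5. Run the usual mixed ANOVA, with room between subjects and cue and session within subjects. The room effect addresses overall time, while room × session addresses its course over training.

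6. Report the difference with its confidence interval, since a nonsignificant result alone cannot establish that the groups are alike.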